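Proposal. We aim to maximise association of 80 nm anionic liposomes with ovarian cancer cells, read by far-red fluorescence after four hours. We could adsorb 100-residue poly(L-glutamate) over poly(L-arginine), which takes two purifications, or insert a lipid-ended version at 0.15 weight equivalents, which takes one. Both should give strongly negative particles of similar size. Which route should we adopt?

Review. These routes put identical chemistry into different postures. Chains draped across a surface are thought to present many binding groups together. Chains packed on end probably form a water-laden screen, which can also block the particle's native binding.

Insertion is the route that risks the screen, so saving a purification could leave you worse off than skipping the coating. In one ovarian cancer line, it lowers association about tenfold relative to bare liposomes, and layering raises it about tenfold. Your two similarly charged candidates could be a hundredfold apart.

Choose adsorption over poly(L-arginine). This advice is specific to poly(L-glutamate), since grafted hyaluronan can enhance uptake in CD44-rich liver cancer cells. Confirm the choice in your own line by testing layered and bare liposomes together at 1 µg/mL for four hours. Remove the autofluorescence contribution, normalise for brightness, and scale up once the layered batch clearly exceeds the bare one.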